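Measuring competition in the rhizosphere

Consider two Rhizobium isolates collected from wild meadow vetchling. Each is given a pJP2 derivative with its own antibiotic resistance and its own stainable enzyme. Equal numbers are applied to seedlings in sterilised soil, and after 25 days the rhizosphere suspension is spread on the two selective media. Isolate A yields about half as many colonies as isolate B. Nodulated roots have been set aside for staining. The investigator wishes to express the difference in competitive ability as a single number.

Reporting an index of 0.5 at once could mistake a difference in plasmid inheritance for a difference in fitness. Cells that lose their plasmid in the soil grow on neither medium. If A retained its marker in half its cells and B in all, equal populations would give exactly these counts.

RK2 par genes do not guarantee retention in wild rhizobia. Most isolates appear stable, but something like one in four may not be. That proportion is poorly established, and neither growth rate nor experience with a reference strain settles an individual case. Both isolates must be tested.

First, propagate each separately for about 20 generations in antibiotic-free medium. Plate without selection, transfer at least 100 colonies to the appropriate antibiotic, and record the proportion that grows.

Second, inoculate each separately onto plants and make the same measurement at 25 days. This gives the retention, r, that matters for the experiment, since behaviour in culture may not carry over. If both values approach 100%, accept the original index.

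Third, if either plasmid is being lost, recover colonies from the mixture on plain agar and identify those sensitive to both antibiotics by strain-specific PCR or genomic fingerprinting. Sensitivity alone does not reveal their origin. Competing a marked isolate against its parent is no substitute, as it confounds loss with the cost of carriage.

Fourth, where identification is impractical, estimate each population by dividing its resistant count by its own r. From A's corrected final share p and initial share p₀, calculate the index as [p/(1−p)]/[p₀/(1−p₀)]. A real disadvantage may remain. Severe instability warrants repeating the work with a chromosomal marker validated against the parent.

Finally, stain the nodules. Absent or partial staining warns of loss, as does high occupancy by an apparently scarce isolate, though colonisation and nodulation need not agree. Unstained nodules can be credited to A only if B's stain marker is stable and no other rhizobia are present.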